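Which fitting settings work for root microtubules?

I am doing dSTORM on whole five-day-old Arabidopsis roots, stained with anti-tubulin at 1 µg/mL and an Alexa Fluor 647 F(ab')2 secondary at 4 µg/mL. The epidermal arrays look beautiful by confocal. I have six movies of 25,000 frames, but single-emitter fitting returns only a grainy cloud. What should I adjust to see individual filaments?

Best answer: Clouds like this form when too many dyes shine at once. The wall restricts TIRF, so you illuminate deeper and excite out-of-focus label on top of autofluorescence. Heavily stained bundles also give overlapping blinks. Confocal tolerates this, but your fitter cannot, and new settings are unlikely to rescue it.

Restain with about a hundredth as much secondary. After fixation and light wall digestion, quench with 1 mg/mL sodium borohydride for 20 minutes. Leave the primary unchanged, and try the secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL for three hours at 37°C. Wash, postfix, and record 20,000-30,000 frames at about 20 Hz just below the critical angle, with beads for drift correction.

Keep the concentration with the best localization precision that still gives unbroken filaments, probably 0.04-0.1 µg/mL. Haze means you should dilute further, while clean blinks along broken lines suggest overdilution or damage.

The evidence for that range is thin and labs report mixed results, so let your own series decide.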